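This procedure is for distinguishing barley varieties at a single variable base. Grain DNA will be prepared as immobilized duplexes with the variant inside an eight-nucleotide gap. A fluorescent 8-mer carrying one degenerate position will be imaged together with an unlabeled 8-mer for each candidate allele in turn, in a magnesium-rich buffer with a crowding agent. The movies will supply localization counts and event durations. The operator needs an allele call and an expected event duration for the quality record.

1. Titrate matched and single-mismatch competitors separately on a known variety, in the assay buffer, including zero and the working concentration. Matched competitor can markedly shorten measured dwells without a designed toehold, so the probe-only duration may be too long. Evidence is limited and results differ between labs, which is why we check locally.

2. Fit dwells at every concentration. For two exponentials, calculate τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), with a₁ and a₂ as event fractions, so that both populations contribute.

3. Record event frequency and localizations separately. Localizations reflect frequency multiplied by dwell, so a drop alone cannot show that competitor only blocks empty gaps.

4. Use shorter exposures to look for missed events, and end without competitor to look for lost sites, since either lowers counts.

5. Use 100–200 nM probe with a threefold competitor excess, checking the titration for the best matched-to-mismatched contrast. Call the allele whose competitor gives the fewest localizations. This works without knowing how the drop arises.

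6. If dwells stay flat, record the probe-only duration. If they fall, record the duration measured at the working concentration.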